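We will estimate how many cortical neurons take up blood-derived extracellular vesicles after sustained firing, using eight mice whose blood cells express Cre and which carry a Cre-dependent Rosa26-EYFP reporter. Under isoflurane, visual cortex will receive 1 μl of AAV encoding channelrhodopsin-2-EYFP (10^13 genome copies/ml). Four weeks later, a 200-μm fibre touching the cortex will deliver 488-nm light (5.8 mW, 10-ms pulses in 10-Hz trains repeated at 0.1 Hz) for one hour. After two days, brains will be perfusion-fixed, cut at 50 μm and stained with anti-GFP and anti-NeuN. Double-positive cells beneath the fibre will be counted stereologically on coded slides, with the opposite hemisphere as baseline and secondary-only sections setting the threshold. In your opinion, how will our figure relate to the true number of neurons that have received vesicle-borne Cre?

The reporter works by letting Cre remove a stop cassette, after which the recipient cell makes EYFP permanently. An EYFP-positive neuron therefore indicates Cre transfer only if there is no other source of EYFP. Here there is one: the AAV encodes channelrhodopsin fused to EYFP, which is expressed without Cre and recognised equally well by anti-GFP.

Your figure will probably be a gross overestimate, mainly reflecting viral transduction. The injection delivers about 10^10 genome copies, enough to label a large share of neurons beneath the fibre, whereas recombination by blood-derived Cre should be much rarer. The fusion protein is membrane-associated and the reporter fills the cell, but that distinction is unreliable amid densely stained processes. The opposite hemisphere received no virus, so subtracting it leaves the false signal intact. Secondary-only sections and coded slides cannot help, because the staining is specific for EYFP that really is present.

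Injury from the needle or fibre might also increase genuine vesicle uptake. That would matter when attributing uptake to firing, but those neurons would still have received Cre, so it would not distort the count you are asking about.

Use a reporter distinguishable from the opsin tag, such as Cre-dependent tdTomato, or keep your mice and use an opsin without a GFP-family tag. Include injected, unilluminated mice and illuminated mice given an opsin-free virus to isolate firing. As designed, the true number cannot be recovered from the count.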